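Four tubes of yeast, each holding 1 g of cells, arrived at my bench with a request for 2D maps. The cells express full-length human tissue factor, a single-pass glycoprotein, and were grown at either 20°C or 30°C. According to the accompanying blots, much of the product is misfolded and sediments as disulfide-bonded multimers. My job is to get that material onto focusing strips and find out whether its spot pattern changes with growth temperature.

Aggregates of an anchored protein can still be sitting in membranes, and stripping those membranes with Triton X-100 can make the aggregates larger and resistant to urea/thiourea buffer. If I cleaned these pellets like inclusion bodies, my maps might show only the small fraction that still dissolved.

My lysis buffer will therefore be just 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Following a 5-minute preclear at 800 × g, I will harvest membranes for 45 minutes at 16,000 × g and 4°C. Each pellet goes unwashed into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. I will allow an hour of mixing at room temperature, spin again at 20°C, and focus the supernatants with 0.5% ampholytes.

Support for this approach is only qualitative, so I want recovery measured for both growth temperatures. Blotting matched proportions of supernatant (S) and pellet boiled in SDS with DTT (P) gives me S/(S + P). I will also blot the 2D gels to confirm focusing.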